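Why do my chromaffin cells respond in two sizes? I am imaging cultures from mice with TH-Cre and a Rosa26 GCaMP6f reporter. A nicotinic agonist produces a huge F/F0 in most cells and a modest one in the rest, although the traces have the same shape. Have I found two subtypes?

Suspect weak GCaMP expression first. TH-Cre labeling can be uneven despite Rosa26, and barely fluorescent cells can give roughly sevenfold smaller ratios with unchanged kinetics. Their baseline may be mostly autofluorescence, so dividing by it fails to cancel expression.

Plot peak F/F0 against background-subtracted resting fluorescence at fixed settings. If the modest responders are the dim ones, report them separately by brightness, without concluding that less calcium enters. Evidence for this explanation is limited, so verify expression by GFP staining. For more even labeling next time, consider Sox10-Cre, remembering that it also marks glia.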